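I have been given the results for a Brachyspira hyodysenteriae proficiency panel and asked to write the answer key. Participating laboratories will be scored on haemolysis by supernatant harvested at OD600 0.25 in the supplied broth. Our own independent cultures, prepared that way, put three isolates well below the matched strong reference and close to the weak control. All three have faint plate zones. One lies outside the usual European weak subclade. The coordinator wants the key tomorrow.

The isolate outside the subclade makes me pause, because some strains look weak on agar and at OD600 0.25 but reach the strong reference at about 0.55. That matters when a label is meant to describe an isolate's overall haemolytic capacity, as in surveillance or a search for associated variants. For those purposes, I would retest this one first.

This panel, however, scores haemolysis at 0.25 in a specified broth. The condition is part of the trait, and we measured exactly that. Whatever a denser culture did, the correct answer for participants would be the same, so no extra harvest is needed. Position on the tree gives me no grounds to change a measured result either.

I will make the usual checks on the broth and detergent controls, and confirm that the differences from the reference exceed control scatter and survive correction for multiple comparisons. Then I will list all three as weakly haemolytic at OD600 0.25 in the supplied broth and send the key to the coordinator.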